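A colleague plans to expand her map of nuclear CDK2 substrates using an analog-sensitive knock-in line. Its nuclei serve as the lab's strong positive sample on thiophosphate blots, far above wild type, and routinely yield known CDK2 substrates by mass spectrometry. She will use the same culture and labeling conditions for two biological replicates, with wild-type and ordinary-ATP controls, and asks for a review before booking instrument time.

The question to ask of such a plan is whether endogenous kinase gives enough label. A knock-in can respond well to inhibitor and still fall short in isolated nuclei, as CDK12 does in HCT116 cells, where expressing more of the engineered kinase is the remedy. That option deserves a try when labeling scarcely exceeds wild type or detectable known substrates are missing.

Her line already labels strongly and delivers known substrates under the very conditions she will use. That settles the question. Overexpression would cost time and introduce a risk of false targets with no shortfall to correct.

The rest of the design is sound. She should keep sites common to the two replicates and remove any that appear in either control. As with any such map, she can then compare the candidates with phosphoproteomics of inhibitor-treated knock-in cells, remembering that a related kinase can keep a true site phosphorylated, and test the important ones with purified enzyme.

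The plan is approved with the knock-in alone, and she should book the instrument.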